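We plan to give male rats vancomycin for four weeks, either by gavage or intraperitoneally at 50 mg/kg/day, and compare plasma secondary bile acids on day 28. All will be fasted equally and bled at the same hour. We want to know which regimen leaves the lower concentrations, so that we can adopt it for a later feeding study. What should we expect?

Feeding and time of day are the obvious threats to bile acid measurements, but you have standardised both.

Your design resembles one that misleads, because one active treatment is judged against another. If the second is taken to represent no effect, their shared action is lost. Intraperitoneal vancomycin lowers secondary bile acids and hippuric acid in rats, possibly through biliary delivery to the gut, so treating it as a gut-sparing baseline can understate microbial effects.

That error requires you to assign the difference to a cause, and you are only choosing the regimen with the lower final concentration. Injection will probably lower these bile acids in your rats too, but that is a legitimate part of its performance.

Expect oral dosing to give the lower values, perhaps by a modest margin. Compare the groups directly on log concentrations, report their ratio with a confidence interval, and choose accordingly.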